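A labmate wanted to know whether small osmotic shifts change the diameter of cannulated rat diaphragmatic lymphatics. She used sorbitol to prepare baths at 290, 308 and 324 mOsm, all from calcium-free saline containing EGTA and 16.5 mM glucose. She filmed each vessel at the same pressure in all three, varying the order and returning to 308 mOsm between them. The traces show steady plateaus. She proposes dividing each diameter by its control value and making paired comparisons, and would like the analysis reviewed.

Her analysis is suitable. Sorbitol causes trouble when the outcome is spontaneous contraction frequency. In this tissue it can remove a fifth to a half of the beats with no change in osmolarity, so its dose becomes confounded with the osmotic stimulus. Such experiments call for checking glucose against about 5 mM, equilibrating in non-suppressive glucose-only saline, and using mannitol for no more than about 20 minutes.

Her baths, however, contain EGTA and no calcium. The vessels are relaxed and have no spontaneous contractions for sorbitol or glucose to slow. She is measuring passive diameter, so she can keep her solutions and proceed as planned.

1. Confirm the osmometer readings, and check in the records that pressure, temperature and pH stayed constant. Apply the usual exclusions for leaks or trapped bubbles, since either can alter the pressure that the wall experiences.
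2. Measure diameter at the same position in every recording, away from valves and cannula ties. Average an equal stretch of each plateau, preferably with the bath labels hidden.
3. Divide each test diameter by the mean of the 308 mOsm readings immediately before and after it. Subtract one and multiply by 100 to obtain percentage change. Agreement between those flanking readings also shows that the preparation recovered.
4. Compare each test condition with its paired control, allowing for the two comparisons. If several vessels came from one rat, average them or include the animal in the statistical model.
5. Plot the individual changes with their mean and confidence interval. State the resolution of the diameter measurement, because a very small shift may fall below what the camera can detect.

She should describe the result as the passive diameter response to sorbitol-adjusted osmolarity at her chosen pressure. The recordings she already has can answer that question.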